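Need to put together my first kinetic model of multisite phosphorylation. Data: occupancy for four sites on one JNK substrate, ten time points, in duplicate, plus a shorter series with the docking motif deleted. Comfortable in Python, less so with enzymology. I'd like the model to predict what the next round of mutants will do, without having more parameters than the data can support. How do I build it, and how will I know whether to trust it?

Start with four independent sites, each with one rate constant: occupancy = A(1 − exp(−kt)). Fix A at 1 unless the curves clearly plateau lower, and then try one shared value. This assumes steady kinase activity, excess ATP and substrate well below Km, where k divided by enzyme concentration estimates kcat/Km. Don't fit separate binding and catalytic constants, because one substrate concentration won't resolve them.

Fit all replicates together with lmfit or scipy.optimize.least_squares, using log rates, about 20 starting guesses and an error estimate pooled across duplicates. Include the docking deletion through one shared factor multiplying the rates, giving five parameters. Allow separate factors only if the residuals demand it, which is plausible because docking favours some sites over others.

Then look at the misfit. A lag at one site suggests priming by another, so model the 16 phosphorylation states with solve_ivp and add one coupling factor at a time, keeping it only if AICc improves by roughly four or more. If all sites stall together, test for enzyme decay by adding fresh kinase. Site occupancies alone say little about order or processivity, so an intact mass or Phos-tag time course is your best extra measurement.

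To judge the fit, first simulate data with your time points and noise, and check that you recover the parameters. Next, compute profile likelihoods on the real data. A flat profile means that parameter is undetermined and should be fixed or dropped. Bootstrap to put intervals on predictions, remembering that duplicates from one day understate the true variation.

The real test is to write down predictions before measuring the mutants. An alanine substitution sets one rate to zero and should leave the others unchanged if the sites are independent. Weakened docking should fall between wild type and deletion, but relocated sites need new data. For JNK1, start without a distance term. About 13 to 43 residues downstream of the docking motif, rates tend to depend mainly on the acceptor (serine is faster than threonine) and its neighbours, while upstream sites are much slower. This may not hold for every substrate, so check with one serine/threonine swap and one site moved with its flanks. Make the mutants on which your candidate models disagree most, and run wild type alongside to correct for kinase activity.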